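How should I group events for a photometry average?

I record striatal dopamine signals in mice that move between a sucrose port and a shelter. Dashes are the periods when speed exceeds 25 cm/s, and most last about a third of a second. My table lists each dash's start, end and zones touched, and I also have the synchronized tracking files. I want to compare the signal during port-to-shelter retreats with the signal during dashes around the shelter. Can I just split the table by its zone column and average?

A third of a second near 25 cm/s covers only about 8 cm, so your dashes may be just the fastest pieces of longer runs. A mouse can leave the port slowly and cross the threshold near the shelter. That retreat would enter your shelter-only average, blurring the contrast you want.

Rebuild the zone column first. Merge fragments of one movement, such as those under 0.8 s apart, then extract positions from 1 s before onset to 1 s after offset. Label each path port only, shelter only, both or neither. Count it as a retreat only if the port precedes the shelter, and draw your local events from paths that remain shelter only. Inspect those, since they can still include open floor.

One second is a starting value with limited evidence behind it. Check it against video and the return of speed to baseline, repeat with 0.5 and 2 s, and flag windows overlapping another dash.

Then average within each mouse, still aligned to the original onset, and show the traces under both labelings.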